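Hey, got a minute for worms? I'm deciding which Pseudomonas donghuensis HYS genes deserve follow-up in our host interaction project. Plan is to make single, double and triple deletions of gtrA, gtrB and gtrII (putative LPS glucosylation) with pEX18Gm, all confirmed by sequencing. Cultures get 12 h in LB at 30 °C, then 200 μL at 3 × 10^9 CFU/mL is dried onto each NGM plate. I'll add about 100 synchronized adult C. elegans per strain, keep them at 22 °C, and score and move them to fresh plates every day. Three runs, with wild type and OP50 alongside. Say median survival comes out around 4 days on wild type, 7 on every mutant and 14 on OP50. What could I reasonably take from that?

Starting with the dose, I wondered whether the mutants might grow poorly on NGM and simply expose worms to fewer bacteria. But each plate receives 6 × 10^8 CFU, already a dense lawn, and worms get a fresh one daily. It would take substantial die-off to explain three extra days, which is unlikely from losing an accessory LPS modification. A lawn count at 24 hours would confirm that. Poorer persistence after ingestion would itself be part of the virulence phenotype.

The worms can also go missing by avoiding the lawn and drying on the wall. Censor those animals. Daily transfer returns the rest to the bacteria, so avoidance would need to be conspicuously different between strains to explain the shift.

You could reasonably conclude that each gene is needed for full virulence. Doubles and triples being no weaker than singles fits one shared pathway, as expected if GtrB makes lipid-linked glucose, GtrA flips it and GtrII transfers it. Attenuation is partial, since seven days remains well short of OP50's fourteen, so other factors probably contribute. Follow up all three as one unit, complementing the singles and analysing their LPS, because survival alone doesn't establish glucosylation as the mechanism.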